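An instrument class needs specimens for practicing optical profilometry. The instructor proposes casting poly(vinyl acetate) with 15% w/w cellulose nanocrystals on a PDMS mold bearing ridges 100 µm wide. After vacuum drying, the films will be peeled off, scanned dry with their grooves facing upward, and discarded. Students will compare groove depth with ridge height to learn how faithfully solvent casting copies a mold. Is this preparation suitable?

A groove's measured depth reflects the mold, the drying of the film, and any processing done before the scan.

**1. When does a cast groove in this composite give a misleading depth?**

It misleads when its depth at demolding is taken as the depth of a sealed channel. Soaking and thermal bonding remove half or more of the depth of cast channels 100 µm wide. Films intended for such devices should first be pressed on their mold at 90 °C for one hour, which preserves the channel shape.

**2. Do these specimens meet those conditions?**

They do not. The films are scanned dry and open, then thrown away. They are never soaked or bonded, so the depth at demolding is exactly the quantity the students want.

**3. How should the class proceed?**

Pressing would make the grooves shallower and obscure what casting itself produces. The class should cast, dry and peel as proposed, scan several positions on film and mold, and report mean groove depth divided by mean ridge height.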